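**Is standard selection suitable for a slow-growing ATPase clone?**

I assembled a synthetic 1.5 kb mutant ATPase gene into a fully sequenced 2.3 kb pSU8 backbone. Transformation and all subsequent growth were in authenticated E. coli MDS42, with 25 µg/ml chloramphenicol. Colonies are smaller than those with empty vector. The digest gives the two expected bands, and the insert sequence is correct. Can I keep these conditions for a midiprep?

**Best answer**

Yes, carry on at 25 µg/ml.

There is a circumstance in which that dose causes trouble for this sort of clone. If the host contains IS10, chloramphenicol can favour burdened pSU8 or pSW plasmids that have picked up the element just upstream of cat. The backbone becomes 1.3 kb longer while the insert stays the same. That is a reason to select at about 10 µg/ml in XL1-Blue, or in strains such as DH5α whose listed genotype cannot exclude IS10.

You have used MDS42 throughout, however. That strain was engineered to remove its insertion sequences, and it has no Tn10. Your sequenced vector and synthetic gene did not bring IS10 in either. There is therefore no source for the element and no reason on this account to lower the dose or compare concentrations.

Follow the usual procedure.

1. Streak the verified clone on a fresh plate containing 25 µg/ml chloramphenicol. Keep the remaining miniprep for reference.
2. Pick one typical colony into a few millilitres of selective broth. Avoid unusually large colonies, which may have lost insert function.
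3. Freeze part of this starter in glycerol, and dilute some about 1:500 into the culture volume recommended for your kit, at the same antibiotic concentration.
4. Harvest after overnight growth, allowing a little longer if the density is low, and purify the DNA.
5. Repeat your digest beside the reference prep. You should again see 2.3 and 1.5 kb fragments.
6. Sequence the gene from the final preparation to confirm that the intended mutation remains and no others have appeared.

The small colonies are consistent with a modest burden from the ATPase. Deletions and point mutations can still arise in this host, so avoid needless subculturing. If the final digest and sequence match your design, use the DNA.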